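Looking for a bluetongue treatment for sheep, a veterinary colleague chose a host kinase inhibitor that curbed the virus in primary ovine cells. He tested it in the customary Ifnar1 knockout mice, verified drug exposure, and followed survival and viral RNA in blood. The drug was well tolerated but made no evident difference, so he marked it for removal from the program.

Removal is premature. These mice cannot respond to type I interferon, which a host-directed drug may need even when its target looks unrelated. He should first test nontoxic concentrations in macrophages from knockout and background-matched wild-type mice, checking that both support infection. He should then compute log10(vehicle titer / treated titer) per genotype and test whether the reductions differ. Inhibition confined to wild-type cells leaves the mouse result inconclusive, whereas inhibition in both supports removal. Precedent for such false negatives is slim, so let the cells guide the decision.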